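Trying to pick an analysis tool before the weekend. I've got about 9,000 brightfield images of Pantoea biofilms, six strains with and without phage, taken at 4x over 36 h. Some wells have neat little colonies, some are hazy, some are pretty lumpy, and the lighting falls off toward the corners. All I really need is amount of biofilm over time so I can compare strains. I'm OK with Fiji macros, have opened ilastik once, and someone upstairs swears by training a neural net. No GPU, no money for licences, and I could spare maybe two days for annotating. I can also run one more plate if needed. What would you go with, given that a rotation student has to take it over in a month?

Go with a Fiji macro measuring integrated optical density. It measures colonies, haze and lumps without annotation, and a student can easily inherit it.

Divide each image by a blank-well image taken at the same settings to fix the dark corners, or use that well's first frame if it's clear. In 32-bit, take the negative log, sum over a fixed region excluding the walls, and plot against time. Avoid rolling-ball subtraction, which erases haze.

Check about 30 varied images, then spend your extra plate on imaging before and after washing, followed by crystal violet. That tells you whether the haze is attached biofilm. If the lumps appear only with phage, include a matrix-null strain with phage if available, since lysis may clump matrix-poor cells and inflate their score. If it forms lumps clearly larger than real colonies, exclude them by area in every well.

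Switch to ilastik only if you need to exclude debris by texture. A neural net isn't worth the upkeep. Hand over the macro with example images and expected outputs.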